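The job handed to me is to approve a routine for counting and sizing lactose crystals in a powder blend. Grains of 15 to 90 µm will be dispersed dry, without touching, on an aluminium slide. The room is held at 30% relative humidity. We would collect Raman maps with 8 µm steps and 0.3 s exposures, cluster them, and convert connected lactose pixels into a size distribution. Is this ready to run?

Moisture altering the crystals is the obvious concern, but crystalline lactose should be comfortable in air this dry.

What bothers me is that a grain's extent is defined by where it can be identified. If the evidence for identity gets poorer towards the outside, a hurried measurement recognises only a core. The errors all lie on the same side, so averaging over many objects won't remove them.

Our crystals have sloping edges that may give weak spectra. Those pixels could land in the background cluster, shrinking large crystals and erasing small ones. We would report too little lactose area, with a distorted distribution. Fast Raman mapping can do this to microplastics, although experience differs between labs. For lactose it is only my suspicion, and I can't assign it a size.

I'll hold approval for one check. I'll photograph several fields in darkfield, at more than about 50 pixels per smallest grain, and validate locally thresholded outlines against my own hand marking. Then I'll take a longer spectrum near each centre, starting at 20 s, and probe a few grains in several places to see that one point represents them. Next I'll map the same fields as proposed, rejoin split grains, and compare number and area. If the map reads low, the routine will use the image for counts and sizes, and one central spectrum per grain for identity.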